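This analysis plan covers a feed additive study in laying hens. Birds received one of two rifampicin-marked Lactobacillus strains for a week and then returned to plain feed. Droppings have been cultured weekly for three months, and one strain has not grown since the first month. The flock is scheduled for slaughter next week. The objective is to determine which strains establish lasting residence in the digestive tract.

Every count so far comes from droppings, which measure only shedding. In mice, bacteria can persist internally well above the fecal detection limit after months of negatives. That evidence is narrow, so we will test the possibility in these hens.

At slaughter, we will sample every bird, including those with negative droppings. Crop, duodenal, ileal, cecal and colonic contents will be separately weighed, homogenized and plated on rifampicin agar. Residence will be judged by identity-confirmed CFU/g and positive fractions per site, reported alongside detection limits and each hen's final droppings count.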